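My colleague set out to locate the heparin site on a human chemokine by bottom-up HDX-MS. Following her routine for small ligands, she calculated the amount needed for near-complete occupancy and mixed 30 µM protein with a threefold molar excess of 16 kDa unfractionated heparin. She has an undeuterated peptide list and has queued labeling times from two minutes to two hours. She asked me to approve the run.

I would redo the mixtures with chemokine in excess. Her calculation overlooks that one long chain can gather several proteins through loose electrostatic contacts, possibly aggregating them. At one chain per protein or more, protection can blanket the molecule while coverage collapses. An undeuterated digest cannot expose that blanket effect.

She should prepare protein-to-chain ratios of 5:1 and 2:1, with free chemokine for reference. The first requires 30 × 16 / (1000 × 5) = 0.096 mg/mL heparin, and the second requires 0.24 mg/mL. After confirming a size-exclusion shift in the labeling buffer, she should pilot all three with deuterium. The queue needs a point at 30 seconds or earlier, when local protection is most likely to show.

She should keep the leanest heparin condition that preserves peptides and reproducibly protects a confined area. Vanishing peptides call for less heparin, and no response calls for slightly more. A positive patch there would support contact, pending mutagenesis. Not every group sees this behavior, which is why she must compare the ratios herself.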